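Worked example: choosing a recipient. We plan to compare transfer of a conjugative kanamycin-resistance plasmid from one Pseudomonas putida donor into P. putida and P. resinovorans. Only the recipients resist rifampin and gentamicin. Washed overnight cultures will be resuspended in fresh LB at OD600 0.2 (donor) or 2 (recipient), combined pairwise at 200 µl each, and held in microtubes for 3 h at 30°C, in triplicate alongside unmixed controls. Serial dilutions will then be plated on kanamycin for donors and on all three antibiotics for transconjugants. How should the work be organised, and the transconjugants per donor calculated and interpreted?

Run all six matings side by side from the same donor suspension, then vortex, dilute and plate promptly at 3 h. Unmixed controls should give no colonies on the triple-antibiotic plates. Convert counts to CFU/ml and divide transconjugants by donors for each tube: for example, 2 × 10⁵ over 1 × 10⁸ gives 2 × 10⁻³. Transconjugants also grow on kanamycin, so subtract them if they form an appreciable share of that count. Compare the log-transformed ratios across replicates. The strain with the consistently higher ratio is the better recipient under these conditions.

Could unequal growth or death produce the difference instead? Each mixture starts at an OD600 of about 1.1, using stationary-phase aerobes in a poorly aerated tube, which allows roughly one or two doublings at most. No antibiotic is present to kill either partner, and the donor is common to both pairings and counted at the end. Growth differences are therefore unlikely to shift the comparison more than about twofold, similar to ordinary replicate scatter. A clear severalfold difference can be read as a difference in transfer.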